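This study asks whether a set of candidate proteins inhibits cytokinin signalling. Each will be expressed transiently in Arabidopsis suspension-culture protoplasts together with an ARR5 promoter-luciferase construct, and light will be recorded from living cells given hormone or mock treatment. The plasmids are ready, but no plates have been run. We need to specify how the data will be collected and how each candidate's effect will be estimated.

Recording will begin about six hours after transfection, with the B-type regulator ARR2 co-expressed in every test sample. The customary overnight rest raises basal luciferase and conceals most induction. Even with an early start, hormone may add less than a tenth to the reporter's integrated light without ARR2, which is too little for estimating inhibition.

Each condition will have four to six transfections of about 200,000 protoplasts, using 3 µg reporter, 1 µg ARR2 and 1–2 µg candidate, with total DNA equalised. Controls will be reporter alone, ARR2 without candidate, candidates without ARR2, and ARR2 with either wild-type or non-phosphorylatable ARR22.

Split samples will receive 200 µM D-luciferin at hour six and 1 µM trans-zeatin or mock at hour seven. Readings will continue every five minutes at 25 °C until hour seventeen.

The response, S, is the post-treatment area under the zeatin curve minus the mock area. Inhibition is 1 − S(ARR2 plus candidate)/S(ARR2).

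Support for this design mainly concerns strong inhibitors, so we will titrate ARR22 to confirm that partial inhibition is detectable.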